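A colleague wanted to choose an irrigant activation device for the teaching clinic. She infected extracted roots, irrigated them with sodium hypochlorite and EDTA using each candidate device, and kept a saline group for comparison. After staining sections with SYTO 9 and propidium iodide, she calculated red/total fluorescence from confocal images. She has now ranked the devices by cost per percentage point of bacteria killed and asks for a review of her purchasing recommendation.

Before ranking anything, put uninfected roots through each device's complete protocol and image them with identical settings at matching depths and root levels. Hypochlorite, especially with EDTA, can make bacteria-free dentin stain red, fading with depth just as killing would. Red/total may therefore reward the most erosive device, and saline controls cannot reveal this. Recount only bacterial signal inside tubules, using criteria that find almost no killing in uninfected roots. If the signals are inseparable, base the purchase on culture counts. Prepare any new roots without hypochlorite, reserving it for treatment.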